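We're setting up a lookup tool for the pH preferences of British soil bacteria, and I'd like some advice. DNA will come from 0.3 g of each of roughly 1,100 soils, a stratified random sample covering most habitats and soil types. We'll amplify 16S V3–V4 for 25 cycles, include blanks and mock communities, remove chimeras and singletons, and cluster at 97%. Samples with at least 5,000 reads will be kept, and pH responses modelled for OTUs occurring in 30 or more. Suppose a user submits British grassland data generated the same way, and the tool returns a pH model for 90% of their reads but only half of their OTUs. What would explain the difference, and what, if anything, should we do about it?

The two percentages count different things. Read coverage weights each OTU by abundance, whereas OTU coverage gives a sequence seen twice the same weight as one seen ten thousand times. Soil contains a modest number of abundant, widespread taxa and a long tail of scarce ones. Here, the unmodelled half of the OTUs holds only 10% of reads, making its members on average one ninth as abundant as the rest.

The handling could add to that tail. A 0.3 g sample misses patchy organisms, bead beating lyses cells unevenly, and clay and purification surfaces retain some DNA. Primers also favour some templates. These biases are shared by the reference and the submission, however, so they mostly determine what both can see, rather than creating a mismatch.

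Reagents can contribute their own DNA, while polymerase and sequencing introduce errors and chimeras, all of which can yield rare OTUs. To explain the gap, these would have to supply something approaching half the OTU list. With DNA-rich soil, 25 cycles, chimera and singleton removal and 97% clustering, a minority contribution is more likely, and the blanks and mocks will indicate its size.

The final filter acts directly on the tail. An OTU must appear in 30 of about 1,100 soils, or roughly 3%, to receive a model. Many genuine taxa will fall short, especially in samples with only 5,000 reads.

The difference is therefore the expected result of rarity and the occurrence threshold, and nothing needs repairing. The tool should report both coverage figures, distinguish “no reference match” from “matched, but too infrequent to model”, and leave those pH preferences unassigned. Lowering the threshold would mainly add unreliable curves. The output describes most of the sequenced community well, but should not be extrapolated to its rare members.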